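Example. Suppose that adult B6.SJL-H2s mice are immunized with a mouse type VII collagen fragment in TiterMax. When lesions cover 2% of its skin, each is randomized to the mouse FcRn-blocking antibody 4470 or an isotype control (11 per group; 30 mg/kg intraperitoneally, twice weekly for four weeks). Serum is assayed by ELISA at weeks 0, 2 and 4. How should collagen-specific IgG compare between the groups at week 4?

FcRn blockade lowers IgG by preventing its rescue from lysosomal degradation. The approach relies on the blocker recognizing the host's receptor and on the target antibodies normally being recycled by it. Both conditions hold here, since 4470 targets mouse FcRn and the autoantibodies are the animal's own IgG.

The simplest demonstration of this effect uses an injected bolus of IgG, which is never replenished. These mice instead have an adjuvant depot and plasma cells that keep secreting, so production might mask the faster clearance. However, concentration depends on production divided by clearance, and blockade shortens a half-life of roughly a week to roughly a day or two. Erasing the difference would require a severalfold rise in synthesis confined to treated mice, and FcRn blockade triggers no such compensation. Continued production sets a floor on the decline.

Repeated dosing also assumes that the blocker stays active. Target-mediated clearance or anti-drug antibodies could allow recycling to recover between injections. To abolish the effect, blockade would have to lapse for most of each interval, which is unlikely at 30 mg/kg twice weekly, although partial recovery is plausible.

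Collagen-specific IgG should therefore be clearly lower in the 4470 group at week 4, as a rough estimate by half or more relative to controls, with separation probably evident by week 2. It should remain detectable, and total IgG should fall as well because the mechanism is not antigen-specific.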